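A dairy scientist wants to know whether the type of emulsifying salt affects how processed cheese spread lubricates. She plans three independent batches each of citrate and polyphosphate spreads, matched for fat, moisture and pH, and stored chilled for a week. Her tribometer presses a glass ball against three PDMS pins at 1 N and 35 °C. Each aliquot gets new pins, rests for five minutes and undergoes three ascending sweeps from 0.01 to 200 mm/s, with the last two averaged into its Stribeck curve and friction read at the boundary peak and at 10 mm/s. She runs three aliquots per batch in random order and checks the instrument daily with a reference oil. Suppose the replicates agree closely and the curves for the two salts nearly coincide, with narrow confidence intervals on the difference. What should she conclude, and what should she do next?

Close agreement across independent batches makes noise an unlikely explanation for the match. New pins exclude carryover, while random order and the daily oil check deal with drift. None of these, however, establishes what material is actually between the ball and the pins.

A load of 1 N on PDMS gives contacts roughly two millimetres across. At 10 mm/s the lubricating film is probably a few tenths of a micrometre to a few micrometres thick, and at the boundary peak it is thinner still. Fat globules are typically a micrometre or more across, and fragments of casein gel are larger. The structure that emulsifying salts alter may therefore be largely excluded or crushed at both readings. Meanwhile, milk fat is almost entirely liquid at 35 °C and readily wets hydrophobic PDMS. Coating the contacts takes well under a microlitre, a tiny fraction of the fat in an aliquot, so even a spread that releases very little could supply enough.

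The sweep sequence adds to this risk. A sweep lasting a few minutes slides the ball through metres, or thousands of contact widths, before the retained data begin. Any difference in how quickly the spreads break down and release fat may be over by then. Two spreads made with the same fat would give coincident, highly repeatable curves. This explanation is plausible but unproven, since adsorbed protein could also govern the contact, and the spreads may truly lubricate alike.

For now, she should conclude only that salt type has little effect on friction after shearing in this contact. She should next run the spreads' own fat, melted and alone, through the identical protocol, and compare the first sweeps already recorded for the two salts. If the fat reproduces the averaged curves, the match probably reflects a fat film and says little about the intact spreads. If the fat is clearly different and the first sweeps also coincide, similar lubrication under these conditions is a well-supported conclusion.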